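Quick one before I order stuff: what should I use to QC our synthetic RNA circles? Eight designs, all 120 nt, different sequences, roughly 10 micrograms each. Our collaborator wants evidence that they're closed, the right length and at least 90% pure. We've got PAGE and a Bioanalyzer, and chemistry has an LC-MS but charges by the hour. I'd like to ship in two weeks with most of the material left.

Use denaturing PAGE for purity, with RNase R and RNase H digests for closure and length. That should take under a week and about 1 microgram per design.

1. Order RNase R, RNase H, SYBR Gold, a low-range RNA ladder and one DNA oligo of about 20 nt per design, complementary to a region well away from the ligation junction. Use leftover linear precursors as controls.

2. For purity, run 20 and 200 ng of each circle on an 8% urea gel beside its precursor, after three minutes at 70 °C in formamide with EDTA. Quantify the circle as a fraction of the whole lane on an unsaturated image. Include 10 and 20 ng of precursor to show what 5% and 10% contamination look like. If circle and linear run close together, switch to 12%.

3. For closure, treat 100 to 200 ng with about 1 unit of RNase R for 15 to 30 minutes at 37 °C, alongside mock and linear controls. The circle should survive while the precursor disappears. Structured linear RNA can resist, so try the conditions on precursors first.

4. For length and independent proof of closure, anneal 200 ng with a fivefold molar excess of oligo and digest with RNase H for 20 minutes at 37 °C. A circle gives one band at or slightly below 120 nt, while linear RNA gives two fragments. Size this product, since intact circles migrate anomalously. Dimeric circles give the same product, so check for much slower bands in the uncut lane.

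I'd skip the Bioanalyzer because it won't size circles reliably and may not resolve nicked material. LC-MS is worth paying for only if your collaborator needs exact length, so ask now and batch all eight desalted samples if so.

Run the purity gel first, leaving week two for any repurification, which can cost half the sample. Circles may stay partly folded in urea, so a correct design could run apart from the others or as a close doublet. Before repurifying a doublet, check the digests: if both bands survive RNase R and open to one product near 120 nt, they may be two folds of the same circle. Ship on dry ice in low-bind tubes, keeping an aliquot of each.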